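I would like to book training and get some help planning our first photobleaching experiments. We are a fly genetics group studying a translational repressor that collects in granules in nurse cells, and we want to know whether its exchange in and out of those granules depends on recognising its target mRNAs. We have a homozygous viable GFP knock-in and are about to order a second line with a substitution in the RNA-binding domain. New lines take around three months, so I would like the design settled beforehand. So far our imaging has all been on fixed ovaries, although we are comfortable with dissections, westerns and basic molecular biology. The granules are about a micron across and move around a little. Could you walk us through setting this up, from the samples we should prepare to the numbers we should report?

Settle the mutation before ordering. Choose a substitution known to disrupt RNA binding without unfolding the domain, and test binding and stability by RNA immunoprecipitation and western in S2 cells. Check by co-immunoprecipitation, with RNase, that it keeps its known protein partners, since losing a granule contact could also speed exchange. Build it into your existing GFP allele and keep it balanced, since homozygotes may be sterile or lack granules. If affordable, order a second, independent RNA-binding mutant alongside it. Plan to compare each tagged allele over an untagged wild-type copy too.

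Arrange training now using your current line. Feed young females yeast for two days, dissect into Schneider's medium with 15% serum and 0.2 mg/ml insulin, and image one egg chamber stage in glass-bottomed dishes within an hour. Halocarbon oil also suits short recordings.

With a 63x objective, take ten prebleach frames and bleach a whole granule near the coverslip. Start at one frame per second for three minutes, adjusting to capture the rise and plateau. Small z-stacks and tracking stop movement from masquerading as exchange. Aim for 20 to 30 granules per genotype from at least five females over three days.

Subtract background, correct for fading and normalise to prebleach intensity. Report half-time, mobile fraction, granule size and granule-to-cytoplasm enrichment, with confidence intervals and females as replicates.

Faster recovery would support RNA binding retaining the protein, provided expression, partner binding and granules are otherwise comparable. Your fixed-ovary skills help here, as smFISH will show whether target mRNAs remain in the granules.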